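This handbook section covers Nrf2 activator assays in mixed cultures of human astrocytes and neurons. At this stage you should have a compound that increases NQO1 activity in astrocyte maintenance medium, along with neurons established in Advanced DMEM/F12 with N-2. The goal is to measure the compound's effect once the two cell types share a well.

Check the shared medium on astrocytes alone before combining the cells.

1. Run vehicle and activator in maintenance medium, neuronal medium and Neurobasal/B-27. Advanced DMEM/F12 can itself activate Nrf2, leaving Keap1-directed compounds at roughly vehicle level in co-culture.
2. Compare vehicle activities directly, because fold changes conceal a raised baseline.
3. If baseline is high and induction absent, change the base, trying Neurobasal/B-27 first. The rise persists without cAMP, GDNF or neurons, and replication cannot undo it.
4. Confirm differentiation and induction in mixed culture, because the replacement has only limited support from astrocytes alone.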